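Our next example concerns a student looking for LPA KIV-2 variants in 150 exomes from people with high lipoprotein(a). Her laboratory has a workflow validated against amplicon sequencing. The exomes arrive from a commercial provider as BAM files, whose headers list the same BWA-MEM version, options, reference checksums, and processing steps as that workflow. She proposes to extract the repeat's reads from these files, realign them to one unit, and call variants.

Should she go ahead? Remember when a provider's files cause trouble. A different aligner, version, setting, or reference can change which reads land in KIV-2, and realigning to one unit cannot reverse that selection. In that case, you remap all reads first.

But look at her headers. The provider ran the very pipeline her laboratory validated, so remapping would only repeat work already done. Her proposal is right. She extracts directly from the delivered files, using her usual strict, subtype-matched boundaries and keeping multimappers, then realigns and calls as normal.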